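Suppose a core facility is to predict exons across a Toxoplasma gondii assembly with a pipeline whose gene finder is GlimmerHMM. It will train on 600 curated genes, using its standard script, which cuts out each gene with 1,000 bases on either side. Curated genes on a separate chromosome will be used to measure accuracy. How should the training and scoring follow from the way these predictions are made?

Begin with what a gene finder receives. Each training record is a stretch of DNA with coordinates marking the exons. The program estimates what coding sequence, splice sites and noncoding sequence look like, then searches new DNA for the gene structures that best fit those estimates.

Next, consider how a record is made. A gene of length G exported with flanks of length F gives G + 2F bases. Across 600 genes, 250-base flanks contribute 300,000 bases, whereas 1,000-base flanks contribute 1.2 million. Identical gene lists can therefore give quite different training inputs.

Arithmetic cannot say how a program will respond to that difference, so F has to be chosen from each program's known behavior. SNAP, trained on 500 to 1,000 T. gondii genes, loses up to about ten points of exon sensitivity and specificity when F rises from 250 to 1,000. A pipeline that trained SNAP would need a 250-base export for it.

This pipeline trains GlimmerHMM. In this genome, with 250 to 1,000 training genes, its exon scores scarcely change over that range of F. Shortening the flanks brings no meaningful gain, and with 1,000 genes it sacrifices roughly five points of per-nucleotide accuracy. The standard script already suits the program.

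Finally, derive the scores. Test genes must come from a chromosome excluded from training, so that they are new to the model. Scoring must stay within curated genes, because only there is the answer known. Let R be the number of real exons in those genes, P the number predicted there, and C the number matching at both boundaries. Sensitivity is then C/R, and specificity is C/P.

The facility should export its 600 genes with the usual 1,000-base flanks, train GlimmerHMM, predict on the reserved chromosome and report those two ratios.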